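If you recorded from frog eggs, you would naturally suppose that a glowing cell surface meant your fluorescently tagged ion pump was ready to work. But for one light-driven pump, a tag attached directly to the tail can eliminate the current. Whether it gets in the way or hampers delivery remains unsettled.

Protein biochemists meet something similar when they purify two bacterial shell proteins together. Tag both at the C-terminus and their association looks weak. Cleavage of one probably contributes, though the penalty for using matching ends is unexplained. Both fields can underestimate a molecule through the very addition that lets them observe it.

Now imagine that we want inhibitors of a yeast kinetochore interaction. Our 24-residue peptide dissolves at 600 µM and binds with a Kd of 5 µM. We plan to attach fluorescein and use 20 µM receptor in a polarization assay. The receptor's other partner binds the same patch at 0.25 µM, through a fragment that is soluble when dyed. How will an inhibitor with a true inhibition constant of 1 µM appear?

Notice that our numbers describe the bare peptide, while the experiment uses a decorated one. Extra bulk or greasiness can rearrange a molecule's interactions, so those numbers may not transfer. Fluorescein is our version of the pump's tag, and might weaken binding or even leave nothing in solution. Only a test would tell.

Suppose it does no harm. The abundant receptor needed for this weak tracer will soak up inhibitor, so halving the signal will take well over 10 µM. We might reject a good compound.

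Redesigning the tagged constructs can help the pump and the shell proteins, but moving our dye is unlikely to make a weak motif tight. So put the dye on the other partner's fragment, and leave the peptide we want to block unlabelled. Measure the new tracer's Kd; at 0.25 µM, just 0.3 µM receptor half-binds 0.1 µM tracer. Titrate our peptide to about 100 µM as the displacement control, and obtain inhibitor affinities by fitting the full competitive equilibrium.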